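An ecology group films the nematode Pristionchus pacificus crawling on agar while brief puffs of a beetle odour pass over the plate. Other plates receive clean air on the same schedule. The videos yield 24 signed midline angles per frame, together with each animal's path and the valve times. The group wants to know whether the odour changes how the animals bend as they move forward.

Begin with how crawling generates the angles. At body position s, the propulsive wave is approximately A sin(ks − φ), which expands to A cos φ sin(ks) − A sin φ cos(ks). Two fixed shapes therefore span every phase. If this wave dominates posture, the leading principal components of pooled control frames, e₁ and e₂, recover those shapes.

For any posture θ, projection then gives the wave, u = (θ·e₁)e₁ + (θ·e₂)e₂. Steering adds other shapes, which remain in r = θ − u.

An animal that damps its wave while steering harder lowers U = Σ|uᵢ| and raises T = Σ|rᵢ|, so Σ|θᵢ| may barely move. Signed averages can fail too, since turns to opposite sides cancel. It follows that U and T should be averaged separately around puffs during forward movement, using the same components for odour and air.

This trade-off is known from C. elegans and needs checking here. Verify that u travels along the body at a frequency that follows speed, and that T reflects curved paths rather than tracking mistakes.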